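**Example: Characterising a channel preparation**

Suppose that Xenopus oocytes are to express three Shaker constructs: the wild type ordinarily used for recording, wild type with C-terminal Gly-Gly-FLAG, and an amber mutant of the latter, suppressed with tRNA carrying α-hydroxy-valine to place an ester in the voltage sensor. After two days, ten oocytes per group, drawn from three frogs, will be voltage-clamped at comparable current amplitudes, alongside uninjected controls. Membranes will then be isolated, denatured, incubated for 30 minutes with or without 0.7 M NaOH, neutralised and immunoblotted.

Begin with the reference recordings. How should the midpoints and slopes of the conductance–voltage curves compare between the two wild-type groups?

Let's start with what a conductance–voltage measurement relies on. We need currents that reflect activation, stand well above background and are small enough to clamp. Native Shaker's fast inactivation would complicate that, but the wild type ordinarily used for recording has its N-terminal inactivation ball removed. Taking both groups to share that background, we have the usual material for this method, differing only by a short C-terminal extension.

Could FLAG's negative charge alter gating? To shift the midpoint appreciably, it would have to sit persistently near the voltage sensor or gate. Here it hangs from a flexible linker at the end of a long, largely disordered cytoplasmic tail, and cytoplasmic salt screens charge over roughly a nanometre. We have little reason to expect an effect larger than the few millivolts of scatter between oocytes.

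The tag also masks Shaker's terminal PDZ-binding motif, which could affect clustering or surface expression. That matters more at a synapse than in an oocyte without added scaffold protein. Different expression could distort the curves through series-resistance error, but we are comparing similar current amplitudes. The ester belongs only to the third construct, and the alkali comes after recording, so neither enters this comparison.

We should therefore expect essentially superimposable curves, with midpoints agreeing within roughly a few millivolts and slopes indistinguishable within experimental scatter. The tagged wild type is a suitable reference for the ester mutant.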